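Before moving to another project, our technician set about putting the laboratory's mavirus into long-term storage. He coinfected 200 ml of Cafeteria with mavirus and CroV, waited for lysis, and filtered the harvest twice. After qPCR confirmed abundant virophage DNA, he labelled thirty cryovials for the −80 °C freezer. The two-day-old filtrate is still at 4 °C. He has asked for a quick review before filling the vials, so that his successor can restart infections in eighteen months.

He should get the virophage integrated into cells and freeze those, because frozen free mavirus reportedly loses infectivity. Supporting measurements are lacking, but he can try propagating a thawed aliquot.

This week, he should add filtrate to Cafeteria lacking inducible virophages, without CroV. After a week of passaging, he should clone by dilution, identify carriers by polymerase B qPCR, and cryopreserve them.

Recovery means infecting thawed carriers with CroV, then amplifying the filtered harvest once in unmodified host at multiplicities of at most 0.01 for mavirus and 0.1 for CroV. He should take one vial through this before leaving.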